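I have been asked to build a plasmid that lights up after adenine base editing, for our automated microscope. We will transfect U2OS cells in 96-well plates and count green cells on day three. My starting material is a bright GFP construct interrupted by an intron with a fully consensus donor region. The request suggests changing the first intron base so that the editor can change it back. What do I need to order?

My first question is whether the unedited sensor would be dark. With those flanks, I should expect plenty of green cells after just one donor change. U1 can probably still pair, and each cell carries many plasmids. Counting cells above a threshold with a camera changes neither fact.

So I need two hits, one of them editable. I will make the first intron base the editor's target and add a permanent change at the second base or in a flank. I will favor the second base: editing then leaves a single donor mismatch with intact flanks, which should glow without being canonical.

I will order several such candidates plus their expected edited products, and image them without editor beside the parent, including a transfection marker. The rule rests on one intron, so only pairs that prove dark and bright here go forward.

My score will be percent green with editor divided by percent green for the cloned product, at one threshold, with intensity alongside. I also need a nickase-only well, sequencing of edited reporters, and clones of any bystander products to test.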